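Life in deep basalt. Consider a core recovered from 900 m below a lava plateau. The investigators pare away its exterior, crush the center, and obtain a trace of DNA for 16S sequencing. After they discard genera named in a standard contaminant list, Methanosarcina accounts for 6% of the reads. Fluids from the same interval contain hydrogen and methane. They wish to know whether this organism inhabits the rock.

Answering requires controls that can detect archaea. Methanogens can occur in extraction blanks, yet standard lists miss them because those lists rest chiefly on bacterial surveys. An introduced methanogen can therefore survive screening and happen to match the chemistry. No safe abundance cutoff is known.

Sequence drilling fluid, field, extraction, and no-template controls with the primers that detected Methanosarcina, even when no product is visible. Compare exact variants before filtering. Those recurring in rock but absent from controls are probable residents, whereas those comparably represented in controls are possible contaminants. Without such controls, their origin remains unresolved.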